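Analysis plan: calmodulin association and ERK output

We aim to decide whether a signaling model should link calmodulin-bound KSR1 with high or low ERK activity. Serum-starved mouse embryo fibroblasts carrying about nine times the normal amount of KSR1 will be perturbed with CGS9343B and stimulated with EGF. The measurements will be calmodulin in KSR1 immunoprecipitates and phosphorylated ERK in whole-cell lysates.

The model will use measured binding, because coding antagonist-treated cells as "low complex" would reverse the relationship. EGF rapidly clears calmodulin from these precipitates, and CGS9343B prevents that clearance without altering the baseline. Treated cells consequently hold more complex after stimulation.

Each of at least three independent experiments will cross vehicle or 40 μM drug, present throughout a 16-hour starvation, with no stimulus or 10 minutes of 100 ng/ml EGF. Lysis and wash buffers will contain 1 mM calcium to preserve binding, and IgG precipitates will define background.

We will normalize calmodulin to precipitated KSR1, assign resting vehicle a value of 1, and calculate stimulated minus resting within each treatment. Complete loss gives about −1, and full protection gives about 0.

Parallel dishes will supply phosphorylated ERK at five minutes, when we expect the drug to roughly halve it. That pairing will not establish causation, since the drug could also act upstream or off target. If retention accompanies reduced phosphorylation, the model will link the complex with lower ERK output as an association only.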